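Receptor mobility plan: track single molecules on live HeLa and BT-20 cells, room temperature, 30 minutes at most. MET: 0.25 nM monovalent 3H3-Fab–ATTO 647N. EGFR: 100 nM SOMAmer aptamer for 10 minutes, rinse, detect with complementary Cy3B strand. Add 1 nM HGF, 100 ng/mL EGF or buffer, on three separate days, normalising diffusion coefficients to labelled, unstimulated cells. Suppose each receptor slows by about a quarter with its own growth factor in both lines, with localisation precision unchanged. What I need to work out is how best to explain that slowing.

Unchanged localisation precision argues against a measurement artefact. Could the probes themselves activate or block the receptors? A monovalent Fab cannot crosslink MET, and each probe is also present in its unstimulated reference. Substantial preactivation or blocking would tend to shrink the response, yet both receptors respond, in both lines, with unrelated probes. Labelling is therefore an implausible cause of the slowing.

Membrane diffusion depends only weakly on protein size, so pairing alone probably explains only part of a 25% drop. The best explanation is ligand-induced activation: receptors dimerise and assemble into larger signalling complexes, probably further restrained by the cytoskeleton and by recruitment to endocytic sites.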